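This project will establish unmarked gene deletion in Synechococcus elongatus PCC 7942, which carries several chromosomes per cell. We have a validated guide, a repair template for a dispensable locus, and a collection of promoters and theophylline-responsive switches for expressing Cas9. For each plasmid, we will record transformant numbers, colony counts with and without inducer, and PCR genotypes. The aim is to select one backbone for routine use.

The primary endpoint will be yield, calculated as the fraction surviving induction multiplied by the fraction of survivors fully edited. Ranking by transformant number alone would reward designs that make too little Cas9 to cut every chromosome.

The lead candidate will combine Ptrc, its 5′ untranslated region and constant region with riboswitch B and untagged Cas9, pairing strong expression with low leak. Comparators will include riboswitch E* and a weaker promoter. Low output will not be taken as evidence of tightness, since riboswitch C can be both weak and leaky. Support for these choices is limited and comes from Synechocystis, so the ranking must be established here.

We will suspend three fresh transformants per design separately to an OD730 of 0.2 and plate fivefold dilutions with and without 0.25 mM theophylline. Only colonies lacking the wild-type allele will count as edited. An acceptable design must transform nearly as well as a control lacking Cas9 expression, kill heavily on induction and leave edited survivors.

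Curing through PnrsB-driven, LVA-tagged MazF will be validated separately, because this host may lack the necessary nickel regulators.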